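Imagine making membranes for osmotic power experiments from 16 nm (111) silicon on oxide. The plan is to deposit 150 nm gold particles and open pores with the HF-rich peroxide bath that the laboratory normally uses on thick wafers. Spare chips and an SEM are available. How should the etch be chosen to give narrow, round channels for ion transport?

Silicon dissolves where gold touches it, so round channels require little lateral movement. Plenty of HF cannot guarantee that: on 18 nm (100) films in 19 M HF, 200 nm gold carves long slits at 155 mM peroxide, but leaves round pores, sometimes with tracks, at 20 mM. Your (111) film may behave similarly, which calls for a check. Observing full HF precautions, etch one chip in your usual bath and another in fresh water, 49% HF and 30% H2O2 (160:320:1 by volume), each for 60 seconds. Compare them by SEM, and switch if only the new bath gives pores without slits.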